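Adding glutathione speeds up some fungal glutathione transferases as they cleave a fluorescent test ester. It makes others undetectable, probably by competing for the ester's site. A screen that always includes this customary partner therefore discards usable enzymes.

Some sensors detect molecules through the refolding of short DNA strands. A strand can signal at one temperature yet fall silent at another while still binding, probably because its starting shape changes. A single-temperature screen can reject it. Both screens confuse a candidate's worth with its fit to one condition.

**Exercise**

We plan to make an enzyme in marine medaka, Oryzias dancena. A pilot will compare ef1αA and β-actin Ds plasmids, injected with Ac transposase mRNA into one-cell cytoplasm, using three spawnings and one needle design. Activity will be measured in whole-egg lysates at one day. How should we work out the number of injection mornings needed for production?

**Solution**

The schedule depends on yield, and the pilot measures yield under just one condition. The plasmids are the candidates, and the injection site stands where glutathione or temperature stood. If either prefers another site, we could choose badly and book too many mornings.

In Japanese medaka, the two tie in cytoplasm, but ef1αA alone gains in yolk, about 3.5-fold, or threefold after extra deaths. This needs checking in another species. Test both plasmids in both yolk and cytoplasm, using 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA. For each combination, multiply activity per expressing egg by the fraction surviving and the fraction of survivors expressing. Divide the activity required by the best result, then by the eggs injected per morning.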